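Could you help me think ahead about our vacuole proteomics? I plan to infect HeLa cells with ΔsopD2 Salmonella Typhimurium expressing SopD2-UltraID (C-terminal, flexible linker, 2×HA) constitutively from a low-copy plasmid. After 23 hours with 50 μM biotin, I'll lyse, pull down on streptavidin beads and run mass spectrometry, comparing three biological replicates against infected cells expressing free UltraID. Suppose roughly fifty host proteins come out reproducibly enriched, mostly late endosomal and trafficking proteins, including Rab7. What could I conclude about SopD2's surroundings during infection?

A ligase fusion could in principle disturb SopD2's delivery or targeting, but the signals for both lie near its N-terminus, away from your tag. Your result would also answer that worry. A fusion stuck in the bacteria or misplaced in the host would not reproducibly enrich late endosomal proteins over free UltraID, especially Rab7, a known SopD2 target.

Labelling reaches roughly 10 nm and accumulates throughout the incubation, so the list will include both binding partners and neighbours, summed over 23 hours. You could conclude that translocated SopD2 resides at Rab7-positive late endosomal membranes among host trafficking machinery, consistent with the Salmonella vacuole and its associated tubules.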